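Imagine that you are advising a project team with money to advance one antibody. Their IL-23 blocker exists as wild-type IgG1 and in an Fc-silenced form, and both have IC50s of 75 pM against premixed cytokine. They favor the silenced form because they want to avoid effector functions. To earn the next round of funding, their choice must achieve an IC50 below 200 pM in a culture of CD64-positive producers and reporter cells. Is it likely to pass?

The usual reasoning says that the silenced antibody ignores CD64, so it stays at 75 pM and passes, while wild type does even better. The flaw is assuming that the two assays are equally demanding.

Think about what premixing does. It lets the antibody bind before any receptor gets a chance. With producers in the well, new cytokine keeps arriving close to the responding cells, and stopping it appears to take about ten times more antibody. Wild type offsets that by holding on to CD64 at the source, which brings it back to roughly where it began.

So write down 75 pM for wild type. For the silenced form, multiply by five to twenty, giving 375-1,500 pM, with 750 pM as your central guess. Their favorite probably misses the milestone.

This rule has a slim evidence base and an inferred mechanism, so have them titrate both forms from 150 nM in co-culture, alongside premixed controls, before choosing. And remind them that passing this assay does not prove clinical superiority.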